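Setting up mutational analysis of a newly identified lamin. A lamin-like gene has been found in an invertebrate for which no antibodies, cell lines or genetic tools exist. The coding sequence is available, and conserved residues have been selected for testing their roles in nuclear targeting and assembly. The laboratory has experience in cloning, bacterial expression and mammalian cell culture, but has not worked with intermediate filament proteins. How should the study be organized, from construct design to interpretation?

Test targeting in mammalian cells and assembly with purified protein, establishing wild-type behaviour first. Check the sequence for an NLS and a C-terminal CaaX motif.

For cells, use N-terminal mEGFP at low expression, with a human lamin as a control. If CaaX is present, test wild type and each mutant with and without its cysteine changed to serine, because membrane anchoring may give a normal rim and slow FRAP despite faulty import or assembly. Score localization, FRAP and detergent extraction against wild type in the same background, since anchor loss itself weakens the rim.

For assembly, purify bacterial protein in 8 M urea, as inclusion bodies are normal. Dialyse into buffer with about 300 mM salt at pH 8 to 9, then lower salt and pH and assess pelleting and negative-stain EM. Pelleting alone may be aggregation.

Trust defects seen in both systems most, even if cells show them only without the anchor. Host lamins can rescue mutants, so retest apparently normal ones in lamin-deficient cells.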